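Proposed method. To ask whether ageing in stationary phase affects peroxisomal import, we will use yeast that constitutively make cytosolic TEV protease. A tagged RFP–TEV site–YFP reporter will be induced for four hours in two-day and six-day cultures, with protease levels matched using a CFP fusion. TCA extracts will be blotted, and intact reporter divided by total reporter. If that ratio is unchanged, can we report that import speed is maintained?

Comments. Differences in reporter production would be the usual objection, but dividing by total reporter allows for the amount made. The weaker point is treating delivery as permanent protection. If a gate passes whole complexes, a modifying enzyme can slip in on its target, making promptly delivered molecules indistinguishable from delayed ones.

Here TEV probably enters the peroxisome with folded reporter and continues cleaving. Efficient import in younger cultures would be undercounted, so a real decline could produce an unchanged ratio. You could not report that speed is maintained. Follow the RFP, which stays on whichever side it occupied when cut:

1. Confirm punctate RFP without protease at both ages.
2. With protease present, collect unsaturated live confocal images and identify peroxisomes by YFP.
3. Obtain B by dividing peroxisomal by cytosolic mean RFP intensity, each corrected for background.
4. Estimate v at each age as mean peroxisome volume times number per unit cell volume, since abundance may change.
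5. Compare the ages by the fraction imported before cleavage, f = Bv/(Bv + 1 − v).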